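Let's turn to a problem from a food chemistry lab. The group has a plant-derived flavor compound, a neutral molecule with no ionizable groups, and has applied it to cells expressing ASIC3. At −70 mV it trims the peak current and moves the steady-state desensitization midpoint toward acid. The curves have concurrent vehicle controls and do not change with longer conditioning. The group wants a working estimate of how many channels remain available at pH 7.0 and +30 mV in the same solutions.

Can we carry that shift over to the new voltage? With amiloride, we couldn't. Amiloride is a cation, and positive voltage drives it out of the pore. As block weakens, its shift of steady-state desensitization nearly vanishes, even though its other gating effects persist. For such a drug you test each effect across voltage, and an extracellular mutant is no substitute, since it may disrupt gating rather than binding.

But look at our molecule. It has no charge at any pH we are using, so the membrane field has no net charge to expel. We can make the ordinary estimate.

Subtract the drug midpoint from the vehicle midpoint to get the shift. Take the drug-free midpoint at +30 mV, or the one you have as an approximation, and lower it by that amount. Then calculate availability as 1/[1 + 10^(n(pH50 − 7.0))], using the slope n fitted with the compound present. If you want current as well, multiply by the unblocked fraction. Label the answer as an estimate from −70 mV, and you are finished.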